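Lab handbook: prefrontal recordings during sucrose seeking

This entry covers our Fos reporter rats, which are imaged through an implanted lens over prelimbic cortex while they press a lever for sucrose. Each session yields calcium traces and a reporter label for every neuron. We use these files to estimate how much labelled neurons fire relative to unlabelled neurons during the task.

Each trace reflects both spiking and the fluorescence produced per spike. In mouse CA1 slices, Fos-induced pyramidal cells produce smaller transients per spike despite similar kinetics and intrinsic electrophysiology, so equal inferred rates there suggest extra or differently patterned firing. That evidence is limited, and we cannot assume either its direction or its size in rat cortex.

1. Image labelled and unlabelled neighbours under current clamp with our indicator and expression method, because calibrations may not transfer.
2. Evoke counted spikes and bursts, comparing peak, integral and decay, because decay alone can conceal unequal responses.
3. Calculate g as labelled divided by unlabelled integrated ΔF/F per spike. This is the key measure of bias.
4. If responses are roughly linear, divide the task's labelled-to-unlabelled ratio of integrated ΔF/F per second by g to estimate relative firing. Propagate uncertainty across rats, and give a range if g varies with spike count.
5. Test spike recovery for each group on calibration traces at in vivo noise levels, because thresholds can discard small events.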